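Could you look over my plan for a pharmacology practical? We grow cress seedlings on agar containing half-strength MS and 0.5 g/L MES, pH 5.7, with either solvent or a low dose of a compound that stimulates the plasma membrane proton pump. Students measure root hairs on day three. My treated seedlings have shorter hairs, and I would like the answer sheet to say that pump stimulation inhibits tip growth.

Short hairs can arise when a stimulated root exports more protons than its medium can absorb. The nearby agar turns acidic, and hairs stop growing early, even if they started quickly. Your MES is only about 2.5 mM, too little to exclude this explanation.

Give the class four groups: solvent and compound on your existing agar, and solvent and compound on agar with 10 mM MES (2.13 g/L monohydrate). Set both media to pH 5.7 with KOH, ideally matching their potassium. Image everything on day three and average the hair lengths within each seedling, using several plates per group.

Have students calculate treated minus control length for each medium, then test whether those differences differ. A negative value that reaches zero or turns positive with more MES implicates acidified agar. To show acid release, move spare seedlings onto 0.006% bromocresol purple plates at pH 6.5 and watch for yellowing.

Try this yourself before writing the answers. The evidence concerns Arabidopsis pump mutants, and your compound may have other effects in cress.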